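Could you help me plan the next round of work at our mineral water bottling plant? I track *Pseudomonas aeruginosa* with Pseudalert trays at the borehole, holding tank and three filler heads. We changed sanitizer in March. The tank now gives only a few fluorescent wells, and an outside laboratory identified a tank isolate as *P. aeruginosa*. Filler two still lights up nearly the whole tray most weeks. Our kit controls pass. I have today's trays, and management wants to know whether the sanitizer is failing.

Hold on to those trays, because we first need to establish what is growing in them. Fluorescence reports enzyme activity, which other bacteria can sometimes supply. One established in filler two could dominate its results every week even though the tank contains real *P. aeruginosa*. Kit controls cannot distinguish these cases, and I can't tell which you have without testing.

1. From each tray, randomly choose ten positive wells covering both sizes, or all if there are fewer. Have them sampled at BSL-2 for species-specific PCR.
2. Where everything confirms, report the most probable number and the number tested. Ten out of ten supports a true-positive fraction of at least 74% with 95% confidence.
3. Where anything fails, test every remaining positive and return to the table with the confirmed counts. Scaling the original value by a percentage is invalid because the table is nonlinear.
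4. Culture the failed wells, retest colonies, and identify recurring organisms by 16S sequencing.
5. Label earlier readings presumptive and resample, adding selective plates and direct qPCR at each location.

Assess the sanitizer from confirmed counts. Maintain product precautions meanwhile, since the tank finding stands either way.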